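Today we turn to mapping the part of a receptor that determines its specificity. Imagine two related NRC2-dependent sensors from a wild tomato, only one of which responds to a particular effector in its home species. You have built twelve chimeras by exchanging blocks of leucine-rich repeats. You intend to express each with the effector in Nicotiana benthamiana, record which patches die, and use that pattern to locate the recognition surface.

Your map is meaningful only if death requires the effector. Transferred sensors can switch on N. benthamiana's own NRCs unaided, even under a weaker promoter, and you could end up mapping that instead. So infiltrate the parents and chimeras alone. If they kill wild type but spare nrc2/3/4 plants, replace the helpers. Work in that knockout, supplying chimera, effector and a wild tomato NRC together. Start with NRC2, but don't trust its origin. Show that it works with a known pair and stays silent with every chimera when the effector is missing. Then draw your map.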